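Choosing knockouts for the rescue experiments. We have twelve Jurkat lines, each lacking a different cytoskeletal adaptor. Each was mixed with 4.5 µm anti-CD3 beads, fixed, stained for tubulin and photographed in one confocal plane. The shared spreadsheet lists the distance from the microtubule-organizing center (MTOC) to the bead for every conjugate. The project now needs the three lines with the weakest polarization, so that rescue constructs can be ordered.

1. Hold the order. Jurkat cells can efficiently engulf these beads, and an internal bead may lie beside the MTOC without a surface synapse. Your ranking could reflect uptake.
2. Reimage with a cortical actin stain and z-stacks, because single planes miss uptake and its frequency is not established.
3. Rank the lines on flat stimulatory glass, which cannot be engulfed. Count MTOCs that are centered and at the glass in both xz and yz views.
4. When confirming hits in primary T cells, which also engulf beads, score only verified external beads. Use glass if uptake is common.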